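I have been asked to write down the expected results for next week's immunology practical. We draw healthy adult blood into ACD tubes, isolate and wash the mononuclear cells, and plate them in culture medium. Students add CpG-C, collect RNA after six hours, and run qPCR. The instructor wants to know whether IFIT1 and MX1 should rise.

A hasty answer based on the ACD tubes would wrongly rule out interferon. In six-hour ACD whole-blood cultures, the oligonucleotides CpG-C and ORN-8L can induce mainly IL-1/NF-κB genes without interferon, although the small molecules R837 and R848 induce it. Labs differ on that, so I would pilot any whole-blood version.

Our students, however, stimulate washed mononuclear cells, where CpG-C does induce interferon. The usual TLR9 prediction applies. I will write that IFIT1 and MX1 should rise, and have the class check both against the same donor's unstimulated well.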